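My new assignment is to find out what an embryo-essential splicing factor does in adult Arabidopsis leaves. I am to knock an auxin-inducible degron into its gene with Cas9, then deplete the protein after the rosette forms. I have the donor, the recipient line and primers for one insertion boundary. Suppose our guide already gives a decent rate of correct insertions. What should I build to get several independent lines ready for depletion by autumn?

The natural first move is to stack more guide cassettes and keep whatever gives a boundary band. But at ROS1, where one guide already does well, three or four cassettes cost severalfold in precise knock-ins with plenty of junction positives still appearing. If my gene responds likewise, I could fill trays with candidates and have very few intact degron fusions. With a faulty allele, I couldn't interpret a depletion phenotype.

So the first thing I need is a primer pair outside both homology arms. My boundary primers can find candidates, but only a correct full-length product earns a plant a place in the depletion work.

I can't assume the ROS1 result holds at my gene, especially as labs disagree about the effect. I'll check by dipping one-cassette and three-cassette versions of our guide on the same day, with identical donor and Cas9 stock. I'll budget for several hundred T1s each, more if precise events run below a few percent, and compare precise plants per transformant. The autumn schedule gets built around the single cassette.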